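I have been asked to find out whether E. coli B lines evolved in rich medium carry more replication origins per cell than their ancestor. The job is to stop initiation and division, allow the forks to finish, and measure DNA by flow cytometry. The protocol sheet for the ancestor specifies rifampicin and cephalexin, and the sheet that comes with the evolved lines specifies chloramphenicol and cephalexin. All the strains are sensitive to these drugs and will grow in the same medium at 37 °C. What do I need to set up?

Ordinarily I would follow each sheet and trust any histogram with good peaks, but then ancestry and antibiotic would change together. In AS19 and MG1655, chloramphenicol can put the count roughly a quarter above the rifampicin value while the peaks look perfect. Initiation may linger in chloramphenicol, or rifampicin may abort newly started rounds. A shift like that could pass for evolution.

Not every lab sees the same thing, so I need an answer for our B strains. I will halve three exponential cultures of each, adding 300 µg/ml rifampicin to one half, 200 µg/ml chloramphenicol to the other, and 36 µg/ml cephalexin to both. They get at least four hours at 37 °C. Once separate peaks and a qPCR origin-to-terminus ratio close to one confirm completion, I can compare the paired means.

Only agreement within replicate scatter would justify keeping both sheets. Failing that, I will put the ancestor and every evolved line on a single drug, rifampicin if replication finishes in all of them, and record it beside each count.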